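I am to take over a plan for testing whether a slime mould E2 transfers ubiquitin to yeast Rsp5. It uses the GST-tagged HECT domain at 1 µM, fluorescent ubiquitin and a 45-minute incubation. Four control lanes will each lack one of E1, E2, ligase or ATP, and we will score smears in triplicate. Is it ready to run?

Every control here removes an ingredient outright, and none leaves it in place but disabled. An ingredient can matter in ways unrelated to its advertised job, and this design would book them all under that job. I am reminded of acid and base pumped into a dish to switch a surfactant on and off. They make vortices even when no surfactant can form, possibly by buoyancy, which one discovers only by keeping the feeds running.

My E2 protein is the feed, and its ability to carry ubiquitin is the surfactant. If the protein alone encourages Rsp5, I'll record transfer falsely. Another HECT ligase, truncated GST-HUWE1, can smear with an unchargeable E2 variant despite a blank no-E2 lane. That evidence is thin, so for Rsp5 I have only a suspicion.

Still, omissions cannot show that the E2 carries anything, and I want two additions first. I'll make a cysteine-to-alanine E2, verify that it folds but cannot charge, and run it at the wild type's concentration, sacrificing another dropout if necessary. I'll also do a ten-minute charging reaction without ligase, looking for an upshifted E2 band that reduction abolishes. I'll write "transfer" only if that band appears and the mutant fails to support the smear.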